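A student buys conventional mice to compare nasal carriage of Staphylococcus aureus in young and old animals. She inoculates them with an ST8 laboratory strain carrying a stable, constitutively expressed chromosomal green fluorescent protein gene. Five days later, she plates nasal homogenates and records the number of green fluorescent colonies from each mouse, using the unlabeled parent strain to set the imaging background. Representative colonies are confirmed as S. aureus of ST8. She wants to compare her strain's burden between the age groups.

**Question 1. When can recovering the expected sequence type give a false impression of colonization?**

It can mislead when species and multilocus sequence type are the only links to the inoculum. Commercial mice may already carry S. aureus of the same type, including ST8, and may yield only that resident after dosing. Every culture can then be positive although inoculation failed. Attribution in that case needs finer typing, such as spa sequencing, backed by baseline cultures from each shipment.

**Question 2. Could residents account for this student's counts?**

No, because she counted only colonies expressing green fluorescent protein, which native mouse staphylococci lack. This stable marker already identifies each counted colony as her strain, so spa sequencing is unnecessary for attribution.

**Question 3. How should she analyze the data?**

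She should proceed normally. She multiplies each fluorescent count by its dilution factor and by the ratio of homogenate volume to plated volume. She then compares burdens and proportions positive between ages, allowing for shared cages and stating the detection limit.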